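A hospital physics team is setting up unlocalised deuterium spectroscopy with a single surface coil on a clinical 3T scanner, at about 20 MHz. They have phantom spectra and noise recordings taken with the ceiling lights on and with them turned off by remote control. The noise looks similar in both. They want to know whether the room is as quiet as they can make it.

Weak deuterium spectra can pick up interference from lighting electronics that stay powered in darkness.

**Do the matching recordings clear the lights?** No. Both could contain the same interference.

**Which reference is needed?** Record noise with the lighting breaker off, once facilities confirm this is safe. It may be in the technical room. Repeat all three conditions with unchanged receiver settings, comparing spectra and standard deviations.

**How should they scan afterwards?** They should keep the breaker off unless the remote achieves equally low noise. Evidence is limited to one 7T site, so their own check decides.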